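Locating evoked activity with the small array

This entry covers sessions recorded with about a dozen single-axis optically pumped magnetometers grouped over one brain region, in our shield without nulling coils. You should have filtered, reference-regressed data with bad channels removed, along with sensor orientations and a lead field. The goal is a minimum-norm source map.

1. Start with first-order homogeneous field correction, because regression can leave considerable interference. Form M = I − N pinv(N), where N holds the n sensors' unit orientations as rows.
2. Multiply data and lead field by M so they match. Invert at rank n − 3.
3. Tolerate roughly halved sensor amplitudes, because noise may fall further.
4. Compare signal-to-noise ratios, |peak mean − baseline mean| / baseline standard deviation, with and without correction on identical trials, because benefit is not guaranteed. Retain it if the ratio rises and localisation is anatomically plausible.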